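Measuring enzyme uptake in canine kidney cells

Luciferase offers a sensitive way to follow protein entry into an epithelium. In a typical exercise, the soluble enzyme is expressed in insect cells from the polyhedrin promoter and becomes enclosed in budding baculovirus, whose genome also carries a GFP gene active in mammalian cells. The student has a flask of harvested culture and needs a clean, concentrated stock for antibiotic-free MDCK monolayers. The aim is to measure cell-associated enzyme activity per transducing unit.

The order of preparation matters greatly. Tissue culture habit suggests sterilising the finished concentrate by filtration, but this can sharply depress delivery of untethered protein with little effect on GFP titre. Activity per transducing unit then comes out low, and the cells wrongly take the blame.

Filtration therefore belongs at the dilute stage. After clarification (4,000 × g, 10 minutes), pass the supernatant through 0.45 µm PVDF. Sediment the particles in sterile tubes (80,000 × g, 90 minutes), gently take up the pellet from about 35 mL in 1 mL of ice-cold sterile PBS at pH 7.4, and dispense aseptically. Sterility is not assured, so test an aliquot by culture.

The size of the loss for luciferase must be determined locally. To evaluate filtration or any added manipulation, apply it to part of a stock and dose cells with treated and untreated material at matched, subsaturating transducing units. Weaker luminescence from washed cells at 4–8 hours, with comparable GFP at 24 hours, points to lost cargo. Assaying the whole stock is uninformative because liberated enzyme also produces light.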